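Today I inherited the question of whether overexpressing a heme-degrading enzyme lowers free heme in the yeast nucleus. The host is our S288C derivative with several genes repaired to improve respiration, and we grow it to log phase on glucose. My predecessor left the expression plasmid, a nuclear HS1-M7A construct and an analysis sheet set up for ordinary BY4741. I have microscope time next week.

I must find out whether HAP1 was among the repairs. M7A's customary 20-50% cytosolic loading depends on that gene being defective, and restoring it lowers free heme, including in the nucleus, without making cells deficient. My reporter might have nowhere to fall. If Hap1 works, I will plan on nuclear HS1. Its roughly 70% occupancy in W303 is only a tentative cytosolic guide, so I will calibrate both nuclear sensors in our untreated host and choose the one with the clearest room to decrease beyond replicate scatter.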